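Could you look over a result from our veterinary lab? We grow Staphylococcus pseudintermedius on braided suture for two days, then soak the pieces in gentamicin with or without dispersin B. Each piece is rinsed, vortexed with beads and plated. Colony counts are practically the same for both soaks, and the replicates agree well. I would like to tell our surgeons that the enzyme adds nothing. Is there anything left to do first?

You are plating a cluster-forming organism after digesting a polysaccharide that can hold its clusters together. Clumps can survive vortexing, and each gives one colony, so splitting them raises colonies per survivor. A threefold drop in viable cells per clump would conceal the death of two thirds of the remaining cells.

Repeat with vehicle (V), enzyme alone (E), gentamicin alone (A) and both (C), plating the soaks and rinses too. In mean log10 counts, a positive E − V suggests dispersal, though zero does not exclude it. Estimate (C − A) − (E − V) with its confidence interval. A negative value supports extra killing only if dispersal inflates counts similarly with and without gentamicin.

Above all, inspect the suspensions you plate. If clumping differs, wash out the drug and mildly sonicate half of every sample until counts plateau, using settings harmless to a dispersed culture. Confirm matching particle sizes, since this procedure needs validating on suture.

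Equal counts then mean no detectable extra killing. For now, tell the surgeons that recoverable counts did not differ and that disaggregation could have masked a benefit.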